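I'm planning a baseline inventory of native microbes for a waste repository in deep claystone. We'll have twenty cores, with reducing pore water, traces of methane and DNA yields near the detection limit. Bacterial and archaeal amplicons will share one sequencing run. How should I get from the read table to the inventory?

You'll need to recognise intruders from very different groups, and a tool developed on one group can overlook another. Influenza subtyping primers validated mainly on bird viruses can fail on European pig viruses, probably through poor sequence matching. If you use the usual published contaminant list, archaea are your pig viruses: foreign ones would go unflagged and pad the baseline.

Those lists come mostly from surveys of bacteria, although archaea, even methanogens, turn up in extraction blanks. With so little DNA, escaping the list and fitting the chemistry can't establish residence. Collect field, drilling-fluid, extraction and no-template controls, and sequence them with both primer sets, band or no band. Compare exact variants in the unfiltered table. Enter recurring ones absent from controls as probable residents, and mark those similarly represented in controls as possible contaminants.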